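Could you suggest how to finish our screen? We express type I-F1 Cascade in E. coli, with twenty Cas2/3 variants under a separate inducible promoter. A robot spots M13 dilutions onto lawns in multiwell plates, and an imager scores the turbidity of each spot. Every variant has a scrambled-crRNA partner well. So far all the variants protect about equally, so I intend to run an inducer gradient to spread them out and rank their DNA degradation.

Hold off on the gradient. Your imager measures M13 growth, which type I-F1 Cascade can block just by binding. A dead variant could earn a perfect score, and turning down Cas2/3 cannot separate variants if protection never needed it. The scrambled wells hide this because they lose binding along with degradation.

1. Give the robot four lawns expressing the targeting crRNA: one with no Cas proteins, one with Cas2/3, one with Cascade and one with both. If the last two match, the images say nothing about your variants. The evidence for this behaviour comes from a single system, so check yours at each expression level you use. Should protection vanish without Cas2/3, you can keep the screen.

2. Otherwise, switch to spotting transformants. Introduce a multicopy plasmid containing the PAM and protospacer into each strain, with a non-target plasmid in a parallel transformation. Keep the spacer full length and perfectly matched. Spot serial dilutions on agar containing inducer and antibiotics for every plasmid.

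3. Count colonies per microgram and divide the non-target value by the target value. Do this in three or more independent runs.

4. Put wild type and a Cascade-only strain in every run. This matters most, because Cascade by itself noticeably lowers target transformation. Only interference above that level belongs to Cas2/3. Rank variants only if the two controls lie much further apart than the replicates do. A nuclease-dead variant makes a helpful extra reference.

5. Verify the interesting variants biochemically, since colonies are an indirect measure. Incubate 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 at 37 °C for an hour. Active enzyme should nick without ATP, degrade with 2 mM ATP plus a regenerating system, and spare non-target DNA. Try cobalt, manganese and nickel, as magnesium may support only the ATPase.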